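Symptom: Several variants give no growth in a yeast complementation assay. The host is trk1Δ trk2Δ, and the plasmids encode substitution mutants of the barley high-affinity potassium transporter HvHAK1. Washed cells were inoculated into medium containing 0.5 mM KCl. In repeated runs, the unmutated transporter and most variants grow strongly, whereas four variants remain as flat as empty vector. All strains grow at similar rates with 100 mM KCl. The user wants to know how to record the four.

A hasty verdict that the medium is too stringent would throw away a valid result. That explanation applies when the unmutated protein itself cannot support growth under selection. It is a real concern with a poor uptake route such as full-length hERG, which generally fails at 1 mM or less and needs about 5–10 mM, just under the point where empty-vector cells begin to grow. Experience with that window is mixed, so anyone using hERG should confirm it by titrating both controls.

Here the protein is a high-affinity transporter, and its unmutated form already grows strongly at 0.5 mM while empty vector does not. The assay therefore distinguishes function from its absence, and there is no reason to raise the potassium.

Keep the medium and score as usual. Take each growth rate as the slope of ln(blank-corrected OD) against time, subtract the empty-vector rate, and compare the remainder with that of unmutated HvHAK1. Normal growth at 100 mM makes toxicity or unhealthy cultures unlikely. Record the four variants as unable to complement at 0.5 mM KCl.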